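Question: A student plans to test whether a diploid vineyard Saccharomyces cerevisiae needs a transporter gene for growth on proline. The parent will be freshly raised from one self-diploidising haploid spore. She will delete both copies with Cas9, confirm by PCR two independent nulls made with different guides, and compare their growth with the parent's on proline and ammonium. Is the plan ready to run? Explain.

Model answer: Off-target cutting is unlikely to explain a shared phenotype, because the guides differ.

A subtler issue is that only cells able to form colonies are tested, so a harmful alteration can enrich variants that withstand it. In a heterozygous parent, every confirmed null may have lost heterozygosity along much of a chromosome, possibly as a condition of survival. Without comparing whole genomes against the parent and control edits, matching clones would show neither that the parent tolerates the deletion nor that it causes their phenotype.

Here, however, both chromosome sets are copies of one spore's genome. Apart from mating type, the parent is homozygous, so replacing one homolog's sequence with the other's uncovers no variants. Suppressors and aneuploidy remain the ordinary caveats of any knockout. The plan is ready, and she should make both nulls, confirm them by PCR and compare growth as proposed.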